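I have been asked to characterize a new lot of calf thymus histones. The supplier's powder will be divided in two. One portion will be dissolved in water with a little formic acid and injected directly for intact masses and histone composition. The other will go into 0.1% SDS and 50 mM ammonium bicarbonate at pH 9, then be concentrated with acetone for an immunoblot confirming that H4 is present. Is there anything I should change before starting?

That buffer makes me pause. Acetone precipitation of calf thymus histones from detergent at pH 9 leaves H1 undetectable and puts +98 Da satellites in intact spectra, although the support for this is limited and qualitative. If I were taking masses or a list of histones from that pellet, I would use trichloroacetic acid, or first test the two precipitants on a split sample.

But the masses and composition will come from the portion dissolved in acidified water, which meets neither detergent nor acetone. Nothing that happens in the other tube can remove its H1 or add peaks to its spectra.

The pellet only has to answer whether H4 is there. Acetone recovery favors H4, and a blot would not resolve a 98 Da difference anyway. I will not be using the band to estimate H4's share of the mixture.

I will keep the plan as written. I'll inject the first portion, precipitate the second with cold acetone, dissolve the pellet in loading buffer and probe for H4.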